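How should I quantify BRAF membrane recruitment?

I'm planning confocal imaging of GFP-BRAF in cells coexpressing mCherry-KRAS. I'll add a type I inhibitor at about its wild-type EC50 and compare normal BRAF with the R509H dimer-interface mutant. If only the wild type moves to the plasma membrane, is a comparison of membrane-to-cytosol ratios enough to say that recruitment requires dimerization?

Comparing those ratios is the standard approach, but it cannot distinguish missing dimers from missing drug. Representative type I inhibitors bind purified R509H kinase domain some four to seven times more weakly than wild type. That hasn't been established for full-length BRAF in cells, but a similar loss would matter at your half-maximal dose.

Start by titrating your inhibitor against both purified domains in an ATP-site tracer displacement assay. Keep protein well below the IC50 and determine the tracer Kd for each. Provided ligand depletion is small, compare Ki = IC50 / (1 + [tracer]/Kd).

Next, image a full dose series for both variants. At those same doses, measure dimers by BRET between membrane-targeted kinase domains after two hours at 37 °C. Any persisting drug-induced dimers make the test inconclusive.

Should binding prove weaker, the first thing to try is a dose you have confirmed saturates both variants in cells, followed by a different inhibitor or mutant. Claim support for dimer-dependent recruitment once the mutant binds the drug, fails to dimerize and stays in the cytosol.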